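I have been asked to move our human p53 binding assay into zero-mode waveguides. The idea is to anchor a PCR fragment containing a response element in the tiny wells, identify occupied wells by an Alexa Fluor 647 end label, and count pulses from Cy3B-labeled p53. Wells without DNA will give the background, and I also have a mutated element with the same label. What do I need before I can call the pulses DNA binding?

An occupied well differs from an empty one in two ways: it has DNA, and it has the mapping dye. Subtracting empty wells cannot tell me which one holds the protein. Nor can my mutant alone, since it has both too.

Atto633 on DNA appears to attract Atto565-Tris-NTA-labeled TFIID on polystyrene-coated glass. I can't infer from that whether my labels will stick in waveguides, so I need a direct comparison.

I'll remake the fragments with a unique restriction site in the labeled primer and the anchor at the far end. I'll load the mutant into two matched chambers and record which wells are occupied. One chamber gets the restriction enzyme, and the other gets a mock digest. After washing, both get the same labeled p53, at equal concentration and for equal time, and I'll count pulses in the recorded wells.

If the two behave alike, I'll keep the dye. If the uncut DNA draws clearly more pulses, its labeled end is contributing false binding, and I'll cut after mapping in all the real runs.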